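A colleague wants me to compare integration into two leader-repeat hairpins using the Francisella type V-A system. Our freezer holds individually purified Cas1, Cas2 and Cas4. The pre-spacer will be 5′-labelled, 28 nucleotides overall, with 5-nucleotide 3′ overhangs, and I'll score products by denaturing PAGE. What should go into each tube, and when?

With several proteins from separate stocks, I should ask whether a late-acting one could obstruct an early step. It can in this system: Cas1 shuts off Cas4, so pre-spacers that need trimming give no detectable integration when everything goes in together.

But there has to be a trimming step to obstruct. My substrate already falls within the preferred 27–29 nucleotides, with overhangs of 4–6, so Cas4 has no work to do and can stay in the freezer.

I'll combine 10 nM pre-spacer, 1 µM Cas1, 5–10 µM Cas2 and 150 nM of either hairpin in magnesium buffer, all at once. After 30 minutes at 30 °C, I'll stop with EDTA and proteinase K and compare the lanes.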